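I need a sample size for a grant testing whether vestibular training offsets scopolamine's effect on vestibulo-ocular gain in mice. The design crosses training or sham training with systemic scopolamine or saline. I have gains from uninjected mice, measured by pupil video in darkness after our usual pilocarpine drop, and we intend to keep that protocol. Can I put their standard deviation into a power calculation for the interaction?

First fix the eye preparation, because your calculation assumes that all four groups will yield usable traces. Pilocarpine works through the very receptors scopolamine blocks, and reportedly leaves those pupils too large for tracking. More mice will not repair data loss concentrated in the drug groups.

Add brimonidine 0.2%/timolol 0.5% drops to the pilocarpine in all four groups, at baseline and afterwards. Brimonidine lessens the adrenergic drive to the dilator, bypassing the blocked sphincter. Uniform use keeps its effects separate from scopolamine's.

The advantage has not been quantified, so pilot the lowest dose that maintains tracking under scopolamine in darkness. Correct calibration for pupil diameter, and compare saline mice with and without the addition to check for sedation and reduced gain.

Then estimate the standard deviation, s, of gain changes under the final preparation. For a difference of differences d, 80% power and two-sided 5% significance, you need approximately n = 32s²/d² mice per group, plus an allowance for losses. Keep well-tracked low gains in that estimate, since scopolamine itself can cut gain by about half.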